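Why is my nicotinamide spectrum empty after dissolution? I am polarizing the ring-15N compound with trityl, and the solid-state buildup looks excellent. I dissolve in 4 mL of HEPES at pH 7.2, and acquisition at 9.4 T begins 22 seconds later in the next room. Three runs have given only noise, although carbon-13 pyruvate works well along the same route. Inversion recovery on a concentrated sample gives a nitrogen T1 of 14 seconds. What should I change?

The T1 measured inside your spectrometer does not describe the journey there. At low field and neutral pH, this nitrogen relaxes in an estimated 2–3 seconds. Survival follows exp(−t/T1), so your transfer leaves less than a thousandth of the signal.

The fix is ordinary water at pH 12–13. Although the ring pKa is only 3.35, the lifetime keeps improving many units above it, and pH 8–9 gives only part of the benefit. Proton exchange is the suspected cause. Radical filtration, a transfer magnet and D2O will not rescue a neutral sample. In base you need no magnet or protective additive, and D2O tends to lower both T1 and polarization.

1. Make the dissolution medium from H2O, 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13.
2. Leave base out of the stock, where it would hydrolyze nicotinamide to nicotinate. Little converts during a brief transfer.
3. Confirm that the dissolved sample reaches pH 12–13, and carry it at that pH.
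4. Acquire without neutralizing. If you must neutralize, add pretitrated acid at the magnet at the last moment and mix thoroughly, since incomplete mixing gives two peaks. A few seconds in the stray field can then cost most of the signal.
5. Look near 300 ppm and correct the decay with 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR is the pulse spacing. Expect roughly 30 seconds. If it is short, try 8 mL of solvent.
6. When calculating polarization, include nicotinate, about 1.8 ppm upfield, in the thermal reference integral, because it accumulates during averaging.

This advice rests on few runs on one polarizer, and other laboratories have had mixed results. Check it by comparing pH 7, 9 and 13 at a fixed transfer time.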